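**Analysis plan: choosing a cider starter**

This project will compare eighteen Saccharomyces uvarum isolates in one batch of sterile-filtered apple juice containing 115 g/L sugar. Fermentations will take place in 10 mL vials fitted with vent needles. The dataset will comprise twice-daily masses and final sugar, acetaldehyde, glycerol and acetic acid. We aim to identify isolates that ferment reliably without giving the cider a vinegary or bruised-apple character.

In vials this small, agitation increases disagreement between replicate wine fermentations, probably through oxygen entry. Our default will therefore be a motionless 5 mL fill.

Agreement with mean CO2 curves from larger shaken vessels will not count as validation. A shaken 3 mL fill can achieve it while producing acetaldehyde and acetic acid far in excess of wine levels. A shaken 5 mL fill tends instead to depress acetic acid. Either could distort our selection.

The guidance comes from S. cerevisiae in grape must, and reports are inconsistent across laboratories, so we will check it in cider:

1. Four isolates will each ferment in six vials under all three conditions.
2. For every trait, we will average the within-isolate coefficients of variation (100 × SD / mean).
3. We will total these separately for kinetic and chemical traits, favouring the lowest totals and requiring under about 3% for final CO2 loss.
4. Acetaldehyde above 80 mg/L together with acetic acid above 0.6 g/L across isolates will flag possible over-aeration.

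End products will be compared only below 1.5 g/L residual sugar.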